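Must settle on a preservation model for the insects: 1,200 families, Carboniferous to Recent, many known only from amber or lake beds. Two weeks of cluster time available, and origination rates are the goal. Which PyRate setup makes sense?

I'd use the time-variable Poisson model with gamma variation among families (-qShift with -mG), and RJMCMC (-A 4) for the rates. Amber and lake deposits make sampling very uneven through time, and ignoring that turns rich deposits into false origination peaks.

1. Set preservation bins at epochs, merging sparse ones and subdividing around the Burmese and Baltic ambers. Use -pP 1.5 0 to estimate the prior's rate from the data.
2. Keep singletons, check that living families are marked extant, and generate ten age replicates, with one age per deposit in each.
3. Spend a day timing a pilot, then run the replicates in parallel. Start from about 50 million iterations, sampling every 20,000, if that fits within a week and your job limit.
4. Check for ESS above 200 after burn-in, and compare preservation rates across replicates before pooling.
5. Use the second week to rerun without the largest deposits, and trust the origination peaks that survive.

Stage-level bins are better where occurrences are plentiful and tightly dated. If mixing is slow, fix the birth-death shifts at epoch boundaries with -fixShift. Switch to Gibbs sampling for speed only if long independent runs agree, since with -mG it can look converged when it isn't. NHPP suits records where sampling mainly rises and falls over each lineage's lifespan, so I'd keep it as a sensitivity check here.

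Before starting, reduce the data to one occurrence per family per locality, so that repeated records from one amber don't count as independent sampling.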